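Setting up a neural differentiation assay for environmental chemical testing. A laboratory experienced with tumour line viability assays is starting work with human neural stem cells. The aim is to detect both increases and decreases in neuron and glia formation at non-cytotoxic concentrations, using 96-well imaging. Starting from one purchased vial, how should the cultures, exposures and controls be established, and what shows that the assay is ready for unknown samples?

Bank the cells first, then establish a differentiation baseline with room to move in both directions. Expand the vial in the supplier's medium, typically with EGF and FGF2 at 20 ng/mL each, freeze mycoplasma-tested master and working banks, and work within about five passages, ideally below passage 10, since older cultures can lose responsiveness. Unlike tumour lines, these cells change fate with crowding, so standardise density.

Seed about 10,000 to 15,000 cells per well on polyornithine/laminin, filling edge wells with buffer. Next day, withdraw growth factors and apply seven or eight half-log concentrations in triplicate, with constant DMSO at 0.1% or less. Renew half the medium and chemical every two to three days. Pilot fixation at 7, 14 and 21 days, staining for nuclei, beta-III tubulin and GFAP. Oligodendrocytes usually need their own protocol.

Every plate needs vehicle, an inactive compound such as saccharin, a cytotoxic control and directional controls. Try DAPT at 1 to 10 µM for more neurons, BMP4 at 10 to 50 ng/mL for more astrocytes, and continued EGF/FGF2 to suppress differentiation. Report counts alongside percentages and viability, since selective death mimics altered fate.

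Use these controls in the pilot to choose between KnockOut DMEM/F-12 and Neurobasal, each with 2% B27. Neurobasal can mask differentiation responses to monocyte-secreted factors even while proliferation responds, though this may not hold for your line or chemicals.

You are ready when controls shift each lineage both ways without cytotoxicity in three independent runs, vehicle coefficients of variation are below about 20%, and a blinded reference set is classified correctly using preset thresholds.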